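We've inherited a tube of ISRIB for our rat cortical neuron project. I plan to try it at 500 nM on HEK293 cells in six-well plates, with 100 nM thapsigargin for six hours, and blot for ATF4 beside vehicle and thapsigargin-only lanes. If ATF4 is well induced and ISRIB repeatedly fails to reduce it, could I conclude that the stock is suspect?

You'd be judging a compound by one marker, which goes wrong in cells where that marker stays on despite an active drug. With ISRIB, this can happen in cortical neurons, where translation partly recovers but ATF4 persists. The reason is unknown and labs disagree, so it needs checking when neurons supply the lysate.

Your lysate will contain no neurons, though. In HEK293 cells, working ISRIB blocks ATF4 induction at these doses, so the neuronal exception can't explain a persistent band. Run the blot as planned and take it at face value. If ATF4 doesn't fall, the stock is probably inactive or at the wrong concentration, and you should replace it.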